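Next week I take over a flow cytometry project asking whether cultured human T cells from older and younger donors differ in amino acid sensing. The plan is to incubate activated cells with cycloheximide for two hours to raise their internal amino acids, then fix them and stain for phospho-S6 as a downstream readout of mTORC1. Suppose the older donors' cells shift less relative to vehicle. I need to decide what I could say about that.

A quick report of weaker amino acid sensing with age could mislabel a difference in protein turnover. With translation stopped, every short-lived protein runs down, and the groups might lose mTORC1 inhibitors at different rates. A cytometer can't separate that from a nutrient response any better than a blot can.

I know that overexpressed, tagged NPRL2, part of the inhibitor GATOR1, can vanish from HEK293 cells within a few hours of this drug, although its role in activation is unresolved. In T cells with native NPRL2, that particular loss is just a possibility. Avoiding the drug is easier than checking every candidate.

My pilot will split each donor's cells into two tubes and deprive both of amino acids for 50 minutes. One tube then gets them back for 10 minutes before I fix both. I'll compare median phospho-S6 between the paired tubes. Since S6 lies downstream of S6K, I may need to adjust the timing, and I'll check the pilot by blotting phospho-T389 against total S6K.

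Once that works, I'll compare the age groups on their recovery from starvation.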